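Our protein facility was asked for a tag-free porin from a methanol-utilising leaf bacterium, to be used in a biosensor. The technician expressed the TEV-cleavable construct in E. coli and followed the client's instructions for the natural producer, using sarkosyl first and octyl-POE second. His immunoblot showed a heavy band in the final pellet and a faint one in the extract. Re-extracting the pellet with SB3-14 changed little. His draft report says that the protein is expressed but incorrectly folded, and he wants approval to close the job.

The job should stay open until he has extracted membranes that have never touched sarkosyl. The client's instructions were established in another organism. In E. coli, their first step can leave a porin insoluble even in an otherwise effective detergent, so neither failed extraction establishes a folding defect.

Ask him to suspend small samples of total membranes in 5% Elugent or 1% SB3-14, with sarkosyl-pretreated samples in parallel. After mixing overnight in the cold, he should spin them at 100,000 × g for an hour and blot equal proportions of all washes, supernatants and pellets. If the same detergent succeeds only without pretreatment, sarkosyl is the likely culprit. He can then omit it and rely on nickel chromatography and gel filtration to remove inner membrane contaminants.

Since the client wants the tag off, solubility alone cannot select the detergent. TEV may stop working in SB3-14, so he should verify cleavage in both.

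Sarkosyl suits many porins, and this exception has little evidence behind it so far. Any statement about folding should await the purified protein's oligomeric state and heat-dependent gel mobility.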